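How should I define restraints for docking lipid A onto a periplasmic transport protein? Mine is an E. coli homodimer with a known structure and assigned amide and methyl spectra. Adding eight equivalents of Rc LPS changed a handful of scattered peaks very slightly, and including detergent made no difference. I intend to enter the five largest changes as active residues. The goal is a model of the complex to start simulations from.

Docking against those five residues could give you a convincing model of the wrong site, because they may be noise. Rc is a rough LPS, and so little may be accessible in solution that a true binder barely responds, with or without detergent. You need better input data.

1. Switch to smooth LPS, free of protein, nucleic acid and capsular polysaccharide. This is the decisive change. Although you only want to model lipid A, the long O-antigen helps disperse it in the tube.

2. Record a reference in detergent-free buffer and prepare the LPS in the same solution. One option is 50 mM phosphate, pH 8, with 150 mM NaCl, at 25–45 °C as stability permits. Deuteration and TROSY may help with your dimer.

3. Add 0.1 mg/mL and calculate I/I₀, each peak's intensity relative to the reference. Repeat this after every addition. Entire domains can disappear around 0.2–0.5 mg/mL, probably through attachment to micelles. Such losses supply no residue-level restraints, and lowering the dose may not recover shifts.

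4. If the signals survive, work up to 0.8 mg/mL, going towards 2 mg/mL if necessary. Don't expect saturation or fit a Kd to total LPS.

5. Score amides with √(ΔδH² + (0.14ΔδN)²) and retain values over twice the standard deviation, a threshold that may be just 0.02 ppm. List vanished peaks separately.

6. Define active residues where amide and methyl changes coincide. View both subunits, since the site may span their interface.

7. If you can, mix unlabelled protein into carbon-13-labelled LPS. A new upfield acyl methyl signal alongside unchanged O-antigen signals justifies docking without the O-antigen.

This approach rests on a single transport system and one laboratory-purified serotype, so treat step 6 as the test of your batch. Even good restraints will establish a region while leaving the exact pose uncertain.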